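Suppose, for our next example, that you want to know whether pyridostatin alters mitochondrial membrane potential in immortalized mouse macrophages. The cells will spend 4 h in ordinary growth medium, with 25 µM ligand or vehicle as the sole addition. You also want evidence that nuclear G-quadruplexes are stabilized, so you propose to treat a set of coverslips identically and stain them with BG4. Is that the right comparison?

Notice what goes into the medium. These macrophages receive ligand or vehicle, and nothing activates them.

Why would a specialist look there first? Because there is a mouse macrophage line in which LPS, supplied before or together with pyridostatin, wipes out the increase in BG4 staining. Someone who borrows the conditions of an LPS cytokine assay can therefore get unchanged nuclei from a perfectly good compound. That person needs unstimulated cells to demonstrate activity.

Our mitochondrial assay already uses unstimulated cells, so matching it gives us just the comparison we want. Treat the coverslips for the same 4 h, fix and stain them together, and image them at identical settings. Measure nuclear intensity and compare ligand with vehicle across three independent experiments. An increase supports nuclear stabilization under the very conditions of your assay, although the cause of any mitochondrial change is a separate question. If you get no increase, examine the stock, concentration and staining.

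So we keep the proposal and copy the mitochondrial treatment exactly.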